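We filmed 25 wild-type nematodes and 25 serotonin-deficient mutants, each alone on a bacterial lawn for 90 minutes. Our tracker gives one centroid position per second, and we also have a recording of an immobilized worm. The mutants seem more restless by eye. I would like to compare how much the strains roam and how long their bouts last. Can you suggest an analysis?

Fit a hidden Markov model with Student's t emissions. Gaussian emissions let single outliers force switches, even on log-transformed data, chopping bouts into fragments.

1. Flag reversals where successive velocities satisfy v₁·v₂ < 0. Skip turning angle, which is noisy in slow worms and mostly reflects reversals.
2. Compute speed and acceleration, |v₂−v₁|/Δt, substituting |v₂+v₁|/Δt at reversals. Their correlation helps identify dwelling. Transform both by asinh(value/noise), taking noise from your immobilized worm.
3. Use emissions proportional to |S|^(−1/2)(1+q/5)^(−3.5), where q = (x−μ)ᵀS⁻¹(x−μ), x holds both features, μ is the state mean and S is 0.6 times the covariance. Multiply by the state's probability of the observed flag.
4. Fit one state, then split it into slower and faster copies. Iterate forward-backward with posterior-weighted updates, pooling the covariance and fixing switching at Δt/τ, with τ = 86,400 s.
5. After convergence, release both constraints for one pass.

Refit time-shuffled features, where switching should largely vanish. Vary and report τ, since durations can shift severalfold. Compare strains under common state definitions, but also fit individuals, because mutants may roam at different speeds.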